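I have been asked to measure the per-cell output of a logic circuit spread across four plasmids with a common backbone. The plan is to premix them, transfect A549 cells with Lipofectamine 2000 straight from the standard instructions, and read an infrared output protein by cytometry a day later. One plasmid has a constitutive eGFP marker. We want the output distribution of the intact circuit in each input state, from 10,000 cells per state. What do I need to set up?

I should put a separate constitutive reporter on every plasmid and measure output in cells positive for all four. Only about a third of expressing cells will detectably express the whole set. With eGFP alone, I could not tell whether a low output was the circuit's answer or came from a cell without one of its parts. Whether the apparently incomplete cells are really silent for a plasmid or merely dim, I cannot confirm them as intact, so the gate is the same.

First, I will label the plasmids with eCFP, eGFP, mOrange and mCherry, and check that the cytometer resolves these from the infrared output.

Second, I will transfect at 2 µg total DNA per million cells. Quadrupling DNA and lipid is tempting, but it does not improve the complete share. Even non-expressing cells average thousands of plasmid copies.

Third, I need single-plasmid transfections for spectral unmixing, plus an infrared-only control and untransfected cells.

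Fourth, I need four mixtures, each missing one plasmid, to set the gate for the missing color. I should expect reporters in the full mixture to be about half as bright as they are alone, even with a full dose of each.

Fifth, I will count the quadruple positives and size the run from their frequency. At one in three, 10,000 complete cells means about 30,000 expressing cells per state. Dividing that by the fraction of cells expressing anything gives the total to acquire.

Could I get away with eGFP later? Possibly, since four-color gating might not give a better output measurement in the end. The first run can serve as a pilot: I will calculate quadruple positives divided by eGFP positives, and simplify only if that share is high enough for our comparison. For now, I am ordering the three additional reporter constructs and planning on at least 30,000 expressing cells per state.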